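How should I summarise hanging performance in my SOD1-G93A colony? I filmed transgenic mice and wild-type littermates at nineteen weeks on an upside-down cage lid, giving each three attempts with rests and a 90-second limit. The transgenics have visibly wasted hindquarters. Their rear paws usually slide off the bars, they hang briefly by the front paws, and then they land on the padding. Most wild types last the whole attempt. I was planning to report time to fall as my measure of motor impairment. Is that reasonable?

Recordings like yours arise when motor neurons degenerate and the muscles they supply can no longer carry the animal's weight. In this model the hindlimbs are usually affected first, so the rear grip gives way, the forelimbs take the load, and a fall soon follows.

There is a circumstance in which hanging by the front paws means something else. When mice are uncoordinated but still strong, they tend to keep their hindpaws on the bars and take short pauses, while healthy animals let go during climbing. Both can last equally long, and penalising releases can then put the groups in the wrong order.

Your mice have wasted hindquarters, however, and their loss of grip leads directly to falling. That is weakness, and your plan suits it. I would do the following.

1. Code the videos so that the scorer is not told the genotype.
2. Time each attempt from inversion to the fall, stopping at 90 seconds.
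3. Apply one summary rule to every mouse, such as the mean of its three attempts. Each animal then contributes one value.
4. Plot those values and report how many mice in each group reached the limit. A score of 90 seconds only tells you that the animal could hang at least that long.
5. Compare genotypes with a Mann-Whitney test that allows for ties, since many controls will share the maximum.
6. Report sex and body weight, because the load being supported affects hanging time.
7. If you want a supporting measure, record the attempts in which the rear paws slid off just before the drop, and describe these as grip failures.

Should a wild type lift its back feet and carry on climbing, leave that out of the failure tally. You can read the shorter latencies in your transgenics as impairment in the ordinary way.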